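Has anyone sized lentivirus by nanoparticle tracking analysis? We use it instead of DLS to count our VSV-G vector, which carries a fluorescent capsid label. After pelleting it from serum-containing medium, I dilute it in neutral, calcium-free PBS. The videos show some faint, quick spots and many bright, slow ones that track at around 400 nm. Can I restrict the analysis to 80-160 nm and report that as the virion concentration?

Gating on single-virion size is customary, but it discards any vector traveling in clusters. VSV-G particles self-aggregate when serum is scarce, and the clusters survive dilution.

Compare equal dilutions with and without 10% serum, below pH 7.4, then vary the vector concentration. Use fluorescence mode and a serum blank, since serum contains particles too. Slow spots giving way to more numerous fast ones would indicate dispersal, which you can confirm by signal surviving 0.2 µm filtration. The evidence comes mainly from one laboratory's DLS, so validate this before reporting counts.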